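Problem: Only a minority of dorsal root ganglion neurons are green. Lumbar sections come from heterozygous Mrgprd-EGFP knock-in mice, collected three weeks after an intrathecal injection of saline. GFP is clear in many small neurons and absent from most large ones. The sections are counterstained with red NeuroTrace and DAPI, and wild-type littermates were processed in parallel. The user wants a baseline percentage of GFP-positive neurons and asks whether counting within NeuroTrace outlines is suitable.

Counting within NeuroTrace outlines is suitable here. It becomes unreliable after strong viral expression, such as that following high-dose intrathecal AAV9-GFP. In that setting, some very bright neurons lack Nissl staining and some neurons are replaced by satellite cell nodules, so one must search the GFP channel for missed cells and score the damage.

These mice received saline, and their GFP comes from one allele at an endogenous locus. There is no vector or viral overexpression to cause that injury. Mrgprd is normally expressed in a subset of small sensory neurons, which explains the pattern. Proceed with the standard count.

1. Choose sections at regular intervals through matching ganglia in each mouse. Space them widely enough that the same nucleus cannot be counted twice.
2. Image knock-in and wild-type sections with identical settings, avoiding saturation so that intensities remain comparable.
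3. Code the files and hide GFP. Outline every NeuroTrace-stained neuron with a visible nucleus, using DAPI to confirm it. Leave out the small glial cells surrounding each neuron.
4. Measure mean GFP intensity within every outline, using the same background subtraction throughout.
5. Derive one positivity threshold from the wild-type neurons, which show how much signal autofluorescence contributes. Apply it unchanged to all sections.
6. Sum the counts within each mouse and calculate 100 × P/N, where N is the number of outlined neurons and P is the number above threshold.
7. Report each animal's value together with the group mean and spread. Describe the result as a percentage of nucleated neuronal profiles, and state which spinal levels were sampled.

The resulting percentage can serve as the baseline without further correction or additional pathology work.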